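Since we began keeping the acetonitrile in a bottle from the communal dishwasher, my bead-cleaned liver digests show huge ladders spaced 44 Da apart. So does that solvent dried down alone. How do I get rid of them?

Those ladders are polyethylene glycol or a related detergent, almost certainly from dishwasher residue. Your solvent blank points to the bottle, and because bead binding uses so much acetonitrile, even traces matter.

1. Retire the bottle and discard its contents, along with every solution made from it, including any mobile phases and bead suspensions.
2. Open fresh LC-MS grade acetonitrile. Keep it in the supplier's bottle, pouring working portions into dedicated, solvent-rinsed glass with PTFE-lined caps. Label these to keep them out of the dishwasher.
3. Run an injection blank to check for carryover. If ladders appear, clean the needle and loop and run several high-organic washes. If they persist, replace the trap first, then consider the column and source.
4. Dry down the same volume of fresh acetonitrile and run it as before. If it shows ladders while the injection blank is clean, test the tubes, tips and vacuum concentrator.
5. Take a buffer blank through the whole bead procedure before committing more samples.

For the affected liver samples, the surest fix is to return to spare digest or lysate that never met that solvent. If they are irreplaceable, use strong cation exchange tips: load at pH 3 or below in low salt, wash the neutral polymer through, and elute with 5% ammonium hydroxide in 30% acetonitrile. Try one sample first. C18 will help little, because it retains these polymers alongside peptides.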